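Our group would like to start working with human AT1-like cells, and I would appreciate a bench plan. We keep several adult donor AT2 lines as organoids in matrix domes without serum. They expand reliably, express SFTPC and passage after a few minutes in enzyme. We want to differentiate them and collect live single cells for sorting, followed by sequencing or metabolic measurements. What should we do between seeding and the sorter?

The most important choice is to induce the cells in your complete expansion medium. Standard recipes take away Wnt activators and growth factors when adding a LATS inhibitor. Their marker staining is impressive, but adult organoids can end up small, vacuolated and very hard to disperse alive. The inhibitor induces strong AGER even with those components present, while growth continues.

1. Grow the organoids normally for about ten days, including spare domes for a pilot.
2. Add the LATS inhibitor while retaining CHIR99021, growth factors and your routine inhibitors. Begin with TRULI at 10 µM, a dose borrowed from other protocols.
3. Replace this medium every two or three days for one week. Darkening, increased density and some sticking to the plastic are expected.
4. Disrupt the domes in about 1 mL of TrypLE per well of a six-well plate and place at 37°C.
5. Pipette and look under the microscope every four minutes until most cells are single. Budget up to thirty minutes, far longer than your normal passage.
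6. Add 10 mL of cold wash medium and centrifuge for five minutes at 400 × g. Repeat the wash if matrix persists.
7. Select live AGER-positive singlets, since the suspension also contains AT2 cells. For mitochondrial work, warm the cells before dye loading and verify that they respond clearly to an uncoupler.

In the pilot, pick the dose and digestion time that give the most live AGER-positive singlets per dome. Stain undigested organoids for AGER and SFTPC too, to reveal whether harvesting loses cells or surface signal.

The evidence for better health comes from appearance, growth and handling, with no measured viability gain. It also comes from medium containing heregulin-1 in place of EGF, so test your formulation and validate your sorting and metabolic assays. Expect most AT1-like cells to be partway through the transition. If you need flat cells, move treated cells to air–liquid interface culture on collagen I or invasin.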